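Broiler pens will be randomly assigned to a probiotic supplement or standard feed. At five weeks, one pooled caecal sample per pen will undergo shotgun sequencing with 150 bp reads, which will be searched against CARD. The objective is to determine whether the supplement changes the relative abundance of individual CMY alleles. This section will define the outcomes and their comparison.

The conventional analysis tests top-hit counts name by name, but ties between nearly identical references can distribute one gene over several outcomes. In CARD v3.1.4, the shortened OXA-4 copies OXA-33 and OXA-140 lead the hits where assembly returns OXA-4. Whatever gives them that advantage, such counts misrepresent alleles, so we will examine whether CMY is affected.

Before unblinding, we will align CMY references, compare their lengths and identities, and map shortened entries to the complete alleles containing them. Each pen's reads will be assembled, and complete genes assessed against reference coverage and competing matches.

Assignments based on containment alone will be treated as hypotheses. We will process simulated 150 bp reads separately from each candidate and its close relatives. A provisional merge will follow only when the shortened labels are specific to the candidate, with reads counted once and merged labels reported.

We will compare reads per million between diets by permuting pens, controlling the false discovery rate. Allele tests will require a complete gene or reads covering diagnostic positions. Otherwise, the outcome will be total CMY abundance.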